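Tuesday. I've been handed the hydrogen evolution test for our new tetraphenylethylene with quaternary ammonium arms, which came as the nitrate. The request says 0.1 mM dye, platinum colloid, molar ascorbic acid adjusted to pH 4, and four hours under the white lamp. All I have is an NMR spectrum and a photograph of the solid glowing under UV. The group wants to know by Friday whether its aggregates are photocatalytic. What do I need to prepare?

I should add sodium iodide to make the aggregates deliberately. Nitrate pairs poorly with these headgroups, and all that ascorbate may dissolve the dye, giving me a false negative despite the high ionic strength. I'll titrate iodide into the real donor mixture until the fluorescence yield plateaus, then check for particles. I'll try around 25 mM, which platinum should tolerate, though that figure comes from a different dye family. I'll mix quickly and skip annealing, which could cost roughly tenfold in activity. A matched vial gets water instead.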